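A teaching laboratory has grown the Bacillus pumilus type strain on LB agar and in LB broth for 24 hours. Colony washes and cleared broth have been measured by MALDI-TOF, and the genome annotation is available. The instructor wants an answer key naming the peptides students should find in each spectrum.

A peak requires genes, actual synthesis and recovery in the sampled fraction. A genome establishes only the first, so even a type strain carrying the pumilacidin cluster can lack the product. The key must therefore follow this strain's measured peaks, checked by fragmentation.

Recovery depends on location. Seek pumilacidin's 14 Da ladder at m/z 1050–1150 in colony washes, since broth commonly shows bacillibactin at 883.4 instead. An empty window could still mean poor extraction, so process a confirmed producer alongside. If only that control shows the ladder, write "not detected under these conditions."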